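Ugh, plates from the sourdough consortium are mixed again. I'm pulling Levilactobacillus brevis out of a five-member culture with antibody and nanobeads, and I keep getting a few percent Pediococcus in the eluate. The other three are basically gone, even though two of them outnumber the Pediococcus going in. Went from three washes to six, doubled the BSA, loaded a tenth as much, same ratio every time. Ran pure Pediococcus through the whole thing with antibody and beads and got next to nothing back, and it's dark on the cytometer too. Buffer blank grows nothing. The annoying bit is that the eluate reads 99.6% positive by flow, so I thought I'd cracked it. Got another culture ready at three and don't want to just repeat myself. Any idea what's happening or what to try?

The Pediococcus is most likely sticking to L. brevis and riding along. That explains why washing changes nothing and pure Pediococcus isn't captured. Flow counts each mixed clump as one positive event. Trypsin can cut the proteins that probably link them while preserving capture.

Before three, check the eluate under phase contrast for cocci attached to rods. Split the new sample after antibody and bead binding, running half as usual. Wash the rest in protein-free buffer, incubate in 0.25% trypsin-EDTA for 15 minutes at 37 °C, then load. Plate both eluates to compare purity and viable yield. Your antigen may be trypsin-sensitive, so shorten the digestion if yield drops.

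If clumps persist, try a younger culture, or wash in PBS with 5 mM EDTA and 0.05% Tween 20, vortex hard, and bath sonicate for 30 to 60 seconds before labelling. Keep those additives in the washes. If you just need pure L. brevis, restreak a colony twice and confirm its identity, since a single colony can grow from a mixed clump.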